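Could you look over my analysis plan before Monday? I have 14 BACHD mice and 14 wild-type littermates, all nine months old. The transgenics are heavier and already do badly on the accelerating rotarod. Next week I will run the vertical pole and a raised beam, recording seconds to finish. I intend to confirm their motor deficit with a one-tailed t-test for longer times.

Make the test two-sided, and count errors on every run. BACHD mice between 2 and 12 months can finish both tasks sooner than wild-types despite poor rotarod scores, and young N171-82Q mice can do so on the pole. Your one-tailed test would miss that difference entirely. Direction depends on model, age and task, so the slowness of six-month-old zQ175 heterozygotes, for example, is no guide to your animals.

From video, score the delay before starting, the turn and the total time, and tally slides, falls and foot slips. Analyze the pole data again with only controlled descents, stating how many trials each genotype lost. Since your transgenics are heavy, also rerun the comparison with those within two standard deviations of the wild-type mean weight.

If they are quick but slip more, do not conclude that coordination is spared. Poor braking could be responsible, though that is untested. Laboratories disagree about these timings, so try a few spare mice on your equipment before committing to a prediction.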